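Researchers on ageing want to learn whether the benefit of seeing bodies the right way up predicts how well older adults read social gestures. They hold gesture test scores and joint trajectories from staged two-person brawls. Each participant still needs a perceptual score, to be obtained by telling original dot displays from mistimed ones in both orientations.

The score is R = inverted threshold/upright threshold, so it captures only cues that inversion weakens. Delaying entire limbs apparently leaves both displays looking human, and R sits near one even with healthy perception. Disrupting each limb internally leaves just one human-looking display, a likely reason R approaches two.

Hence, for clip length S and strength k, draw three delays within ±kS/2 and permute those same delays afresh over every limb's three joints. Compute R from 75 percent thresholds on k, then correlate it with gesture scores. Evidence is limited, so pilot both schemes with older viewers.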